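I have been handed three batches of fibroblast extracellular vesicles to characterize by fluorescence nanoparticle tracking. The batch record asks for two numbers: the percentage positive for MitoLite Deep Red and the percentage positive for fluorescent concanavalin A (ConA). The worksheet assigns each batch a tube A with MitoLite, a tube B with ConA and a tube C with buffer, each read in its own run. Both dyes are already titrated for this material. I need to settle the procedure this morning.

I should follow the worksheet as written and incubate all the tubes in parallel.

These two reagents do cause trouble when they are added together to the same vesicles. Despite having a different target, ConA can then leave almost no detectable MitoLite signal. For a shared tube, I would give MitoLite a head start, add ConA later, and compare both channels with single stains.

Here, though, the vesicles in tube A never meet ConA. Every stained sample is already a single stain, so there is no order of addition to choose and no dual-staining loss to measure. Delaying tube B would gain me nothing.

I will add 1 µL of the assigned solution to 10 µL of vesicles, incubate in the dark for our usual time, and make each tube up to 1 mL with PBS. As always, I will read dye-only blanks and flush between runs. Each percentage is 100 × fluorescent concentration / scatter concentration for that tube. Those two numbers are all the record requires.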